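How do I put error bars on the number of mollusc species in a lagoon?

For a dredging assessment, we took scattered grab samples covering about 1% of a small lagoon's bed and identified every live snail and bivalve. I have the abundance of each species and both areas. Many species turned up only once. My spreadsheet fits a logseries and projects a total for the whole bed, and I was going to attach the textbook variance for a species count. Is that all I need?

You need a different variance. Fisher's formula levels off near α ln 2, where α is the diversity parameter, so it ignores how little you sampled. At 1% coverage, expect the real standard error to be three to five times larger, even if the logseries holds.

Start from your s species, n individuals, sampled area a and lagoon area A. Test the fit with a chi-squared test, expecting roughly twice as many singletons as doubletons. Solve s = α ln(1 + n/α), set ω = aα/n, and calculate the total S = α ln(1 + A/ω).

With U = S − s, x = a/(a + ω) and X = A/(A + ω), use

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

The first term covers chance variation in the number of unseen species, and the second covers parameter uncertainty. Report S ± 1.96√Var(S).

Describe this interval as conditional on the model. It does not allow for clumped shellfish beds, and field validation extends only to doubling the sampled area.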